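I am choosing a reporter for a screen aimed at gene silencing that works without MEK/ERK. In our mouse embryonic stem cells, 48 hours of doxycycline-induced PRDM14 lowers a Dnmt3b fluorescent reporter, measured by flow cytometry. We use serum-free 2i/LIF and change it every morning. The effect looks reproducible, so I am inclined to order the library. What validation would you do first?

First see whether silencing survives 1 µM PD0325901 alone in serum/LIF. Your medium contains CHIR99021, which can restore phosphorylated ERK (pERK) from about 8 hours after each change, so you could be screening an ERK-dependent process. Nanog autorepression, for instance, persists in 2i but is abolished by PD alone.

1. Adapt cells for two passages to serum/LIF with vehicle, PD, 3 µM CHIR, or both. Carry your current medium along too.

2. Blot pERK and total ERK at 1, 4, 8, 12, 16, and 24 hours after both feeds, with PD and 2i side by side. Not every laboratory sees the same behaviour, so this check matters. If pERK returns, titrate each drug with the other fixed.

3. Verify PRDM14 induction in every medium. Calculate 1 − (induced/uninduced) within each, from background-subtracted medians of at least three biological replicates.

4. Cross-check with 2 µM SU5402, leaving out CHIR.

Order the library if silencing survives 48 hours of confirmed suppression. If it occurs only where pERK is present, choose another reporter.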